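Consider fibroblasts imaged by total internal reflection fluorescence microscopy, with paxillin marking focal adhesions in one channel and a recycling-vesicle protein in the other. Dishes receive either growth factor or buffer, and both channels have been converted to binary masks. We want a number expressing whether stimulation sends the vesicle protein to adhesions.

First check each treatment's line profiles for offset peaks. Vesicles stopping beside an adhesion add nothing to overlap, and they inflate any background ring, making arrival resemble loss.

Offset signals therefore need credit for sharing a neighborhood. Take a sliding window, sized on separate controls, holding m adhesion pixels, p protein pixels and u in either mask. The quantity (m + p)/(2u) equals 1 for identical masks and 0.5 for disjoint ones. Multiply by min(m/p, p/m) so that stray specks earn little. Averaging over windows containing both signals gives a proximity index.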